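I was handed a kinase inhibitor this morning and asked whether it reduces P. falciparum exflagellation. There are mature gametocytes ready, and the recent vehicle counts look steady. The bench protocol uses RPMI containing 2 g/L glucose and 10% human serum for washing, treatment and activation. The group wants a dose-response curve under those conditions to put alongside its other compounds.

Does the medium need changing? I would cut serum to about 0.1% if I were withholding glucose, because 10% brings in enough sugar to conceal the requirement and zero makes the controls erratic. Here every tube deliberately contains about 11 mM glucose. Nothing is being withheld, so the serum's half millimolar has no deprivation to conceal. I'll follow the bench protocol.

I'll divide each culture across an inhibitor dilution series and a vehicle control, matching solvent, cell density and serum pool. The cells will stay at 37°C for the group's usual treatment period. Then I'll activate with 100 µM xanthurenic acid at room temperature, keeping the compound present, and count centres at 20 minutes. Staggering the tubes will keep that interval equal. Rounding alone won't qualify as exflagellation.

I need at least three independent cultures, each normalised to its own vehicle count. If there is inhibition, I'll fit a four-parameter curve and report the half-maximal inhibitory concentration as measured in 10% serum, just as for the other compounds.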